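With fluorophores of similar spectra but distinct lifetimes, a neural network trained on summed pure references can look almost perfect on synthetic mixtures yet misjudge real ones. With the usual single scale factor per wavelength-by-time matrix, fractions can be off by about ten percentage points on average, and a minor component can all but vanish. Linear fitting of the full matrix can fail similarly.

The intensity pattern across wavelengths probably misleads the network, and decay shapes alone can suffice. It may read small spectral mismatches between real and summed data as composition, or it may instead respond to noise and residual background in dim channels. Scaling each channel and dropping dim ones addresses both possibilities and can cut the error to about one point, though each change's contribution is unknown. The cost is losing spectral shape and amplifying noise at low counts.

Steps 1 and 2 below are a workable recipe, and step 3 is the correction.

1. Correct the background, keep 10 ns from each decay's peak, and bin to 100 ps and 1.02 nm.
2. Divide each reference by its concentration. Sum the references in fraction steps of 0.1 across all replicate combinations, before scaling any channels.
3. Drop the dim channels and scale each remaining decay to a height of 1, treating synthetic and real mixtures identically.
4. Score the network on real mixtures of known composition. Cross-check with brightness-corrected lifetime phasors, which are approximate but can reveal a missed component.

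The correction is known to work only for aqueous, elastin-rich mixtures of elastin, FAD and riboflavin on one spectrometer, dropping 684.1–735.1 nm. Its accuracy beyond the mixtures it was developed on isn't established. Choose the cutoff from your own signal. Quenching or energy transfer could make lifetimes less reliable than spectra.

In any system, validation on sums of the training references cannot reveal how real mixtures depart from those sums. Per-channel scaling cancels any error that merely multiplies a channel's decay, but leaves distorted decay shapes uncorrected.

For a similar system, train with both normalizations, each with and without dim channels. Compare them on three to five known real mixtures, including one with a minor component and one with a different dominant component. Confirm the winner on a fresh mixture. If all fail, check solvent, background and dye interactions, then try remeasuring the references.

Keep whole-matrix normalization when lifetimes are nearly identical, or when it recovers real mixtures across your working range, with or without dim channels. Otherwise, with similar spectra, use per-channel scaling and drop the dim channels. If you have no known mixtures and lifetimes are well separated, start with that correction, cross-check with phasors and report the fractions as unvalidated.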